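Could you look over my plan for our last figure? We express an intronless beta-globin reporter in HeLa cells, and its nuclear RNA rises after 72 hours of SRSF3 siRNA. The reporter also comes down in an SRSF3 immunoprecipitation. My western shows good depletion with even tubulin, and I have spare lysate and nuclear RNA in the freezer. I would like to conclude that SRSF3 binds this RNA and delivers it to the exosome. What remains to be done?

Thaw that lysate first. In HeLa cells, SRSF3 knockdown also lowers RBM7, ZCCHC8 and MTR4, which make up the exosome adaptor NEXT. Your reporter could be accumulating for lack of decay machinery even though SRSF3 binds it, and tubulin would never reveal that. The size and mechanism of this loss are unsettled, so measure it in your samples. The first step matters most.

1. Blot every knockdown and control for SRSF3, RBM7, ZCCHC8, MTR4, RRP40 and tubulin. Do the same if you deplete NEXT subunits, because losing MTR4 lowers the other two, and losing those lowers SRSF3.

2. Quantify against serial dilutions of control lysate, since a weak antibody can make a partial drop look total.

3. For any protein that falls, examine mRNA abundance and splicing. Normal mRNA does not overrule the blot.

4. Repeat with independent siRNAs, and compare SRSF1 and SRSF7 knockdowns, which should spare NEXT. This tests specificity but leaves indirect effects open.

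5. Measure a promoter upstream transcript beside the reporter in nuclear RNA, using RRP40 knockdown as a positive control. If both rise without SRSF3, suspect a general decay defect.

6. Restore the missing proteins and reblot the whole complex. MTR4 alone may not bring back its partners, so a failed MTR4 rescue excludes only its loss as the sole cause.

7. Mutate the reporter's SRSF3 sites and measure decay in undepleted cells, where NEXT is intact. Follow nuclear and cytoplasmic RNA, because SRSF3 also assists export.

Do not rely on a nonadditive double knockdown with the exosome, as both explanations predict it. If NEXT and the control substrate hold steady, this confound is unlikely. Otherwise, write that SRSF3 promotes reporter turnover directly or indirectly, and state that NEXT loss could explain much or all of the increase. Direct recruitment remains plausible, and both routes may operate.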